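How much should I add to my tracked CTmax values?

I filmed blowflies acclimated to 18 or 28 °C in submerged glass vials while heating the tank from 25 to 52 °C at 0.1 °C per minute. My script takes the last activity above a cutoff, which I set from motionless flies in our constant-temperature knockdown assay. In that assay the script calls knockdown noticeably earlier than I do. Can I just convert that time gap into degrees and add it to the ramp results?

No, because you would probably be adding to values that are already too high.

Your static calls come early because feeble twitches drop under the cutoff. That still happens on a ramp, but you also have hours of warming water in which bubbles, drifting specks or flicker can exceed a cutoff chosen under other conditions. The script needs only one such blip after coma. Since temperature error = ramp rate × timing error, a blip 20 minutes late would give you an extra 2 °C.

False detections probably outweigh missed twitches here. That explanation is unproven, support across rigs is lacking, and there is no standard correction, so find the sign of your own error.

Start by hand-scoring some ramp flies from each acclimation group. Take script minus hand values, then test for effects of method and method × acclimation. Do this separately for the static assay, because the signs can be opposite.

Next, send dead flies or empty vials all the way from 25 to 52 °C and see whether the noise climbs. Each species and assay needs its own cutoff. Total the activity in roughly 15-second bins, subtract the largest binned blank signal, and set anything negative to zero. Check the new endpoints against your hand scores too.

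Then graph each fly against the logged temperature. You should see frantic activity followed by a crash. Replay any endpoint long after the crash. Be wary of nearly identical values, which can mean a shared disturbance or simply the end of the video.

Finally, extract total distance and the last midline crossing, since either can pick up acclimation effects that last movement hides. If the script follows the body centre, do the same by eye, and report the number of flies that never cross.

For now, use your numbers only for provisional comparisons between groups.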